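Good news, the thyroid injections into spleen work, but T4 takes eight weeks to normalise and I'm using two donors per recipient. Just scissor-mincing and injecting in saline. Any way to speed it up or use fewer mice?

I'd first check whether you're mincing too finely. Pieces around 0.2 mm tend to disappear in the spleen, while 0.5 to 0.7 mm pieces survive. Blood supply returns in about two days, so cutting damage probably matters more than central hypoxia. This may not hold in every lab, so pilot it first.

- Cut each lobe into about three pieces and trim to 0.7 mm, as larger ones risk bleeding. Use a 20G needle, since they deform to fit its slightly narrower bore. If mice bleed, use 0.5 mm pieces through a 23G.
- Reduce losses by coating tubes and tips with BSA and using a low dead space syringe. Flush it into a dish afterwards to see what you're leaving behind.
- Saline readily leaks out, so try about 1.5 mg of tissue in 75 to 100 µl of 0.75% hyaluronic acid. Cold Matrigel at 1:1 can also help retention. Inject slowly along the spleen, wait 30 seconds, then withdraw and apply pressure.
- Keep any T4 replacement as low as welfare allows, because high TSH drives graft growth.

Compare your current method with the revised prep at one donor per recipient, using three or four mice each and measuring T4 and TSH every two weeks. Include ungrafted controls to catch remnant regrowth.

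With good survival, one donor may be enough and T4 can normalise in about four weeks, though less tissue can slow recovery. If the spleen isn't essential, try one donor's fragments under the kidney capsule, where you can see that everything stays put.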